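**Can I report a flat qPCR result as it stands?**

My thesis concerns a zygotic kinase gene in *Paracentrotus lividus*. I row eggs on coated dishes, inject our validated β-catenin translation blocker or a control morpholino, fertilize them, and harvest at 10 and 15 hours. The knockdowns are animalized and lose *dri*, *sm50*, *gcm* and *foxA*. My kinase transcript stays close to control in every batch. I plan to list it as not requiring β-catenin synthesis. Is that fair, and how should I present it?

**Best answer**

Yes, that is fair. The thing I look for with a flat result like this is when the morpholino went in. Fertilization sets off rapid β-catenin translation, and a morpholino cannot remove the product. In your species, a delay of about 20 minutes leaves enough protein to turn on skeletogenic genes at around their usual qPCR levels, although the embryos still become animalized. People who inject zygotes can thus mistake a dependent gene for an independent one.

You inject first and fertilize afterward, so there was no such delay. Your loss of *dri* and *sm50* fits, as those are among the genes that a late block spares. You have no need for a timed series, and can analyze the data in the normal way.

1. Confirm that your reference genes are stable between treatments and that your primers amplify with similar efficiencies, close to 100%.
2. Average the technical replicates, then subtract the reference Ct from the kinase Ct to obtain ΔCt for each sample.
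3. Within each batch and stage, subtract the control ΔCt from the knockdown ΔCt. This is ΔΔCt, and the fold change is 2^(−ΔΔCt).
4. Plot every batch as its own point, with the mean and an interval calculated on the ΔΔCt scale. Mark fold changes of 0.5 and 2 if you use the customary twofold cutoff.
5. Keep the two harvests separate, since the earlier one addresses activation and the later one maintenance.
6. Show the four lineage markers alongside, and state the order of injection and fertilization in the legend.

You could write, "Kinase transcript levels at these stages did not detectably depend on β-catenin translation." Keep the word "detectably", because whole-embryo qPCR with that cutoff does not exclude a modest reduction or a change in where the gene is expressed.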